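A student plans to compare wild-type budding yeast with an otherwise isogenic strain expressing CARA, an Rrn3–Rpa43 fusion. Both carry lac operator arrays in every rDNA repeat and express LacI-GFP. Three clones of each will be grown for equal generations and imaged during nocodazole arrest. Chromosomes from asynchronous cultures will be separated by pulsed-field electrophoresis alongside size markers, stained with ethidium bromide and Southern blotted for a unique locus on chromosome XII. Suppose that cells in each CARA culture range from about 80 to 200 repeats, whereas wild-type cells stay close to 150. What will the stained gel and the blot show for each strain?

Every repeat carries a LacI-bound operator array, which could impede replication and make the rDNA more prone to rearrangement. However, wild type carries the same arrays and stays stable. Any interaction with CARA would bear on extending the finding to untagged strains, but it cannot change the gel predicted from these stated copy numbers.

Chromosome XII contains roughly 1.1 Mb of other DNA plus 9.1 kb per native repeat. Wild type should therefore run at roughly 2.5 Mb and CARA across roughly 1.8 to 2.9 Mb, with the operators adding somewhat to both.

Under conditions resolving these sizes, the stained gel will show a fairly compact chromosome XII band in wild type. In CARA, that DNA will be spread out, making the band faint or apparently absent, while the other chromosomes look alike in both strains. The blot will show one compact wild-type band and a broad smear in each CARA clone, extending above and further below it. Because the probe detects a unique locus, total signal should be similar at equal loading.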